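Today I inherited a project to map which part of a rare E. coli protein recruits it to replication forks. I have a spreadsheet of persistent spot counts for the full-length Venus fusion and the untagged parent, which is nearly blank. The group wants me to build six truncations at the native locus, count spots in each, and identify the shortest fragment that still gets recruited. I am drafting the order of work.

Before mapping recruitment, I need evidence that there is any. Venus by itself can produce seemingly stationary, fork-like spots in roughly 30% of cells while untagged cells stay below 1%. Every truncation could then look recruited, and I would end up mapping a meaningless fragment.

My first construct will therefore remove the entire target coding sequence, leaving Venus with the original transcription and translation signals. I will compare brightness and growth. Findings differ between labs, so I cannot borrow a background figure.

Across independent experiments, I will measure the fraction of cells with stable spots for the fusion, f, and Venus alone, b. If specific and background spots arise independently, (f − b)/(1 − b) roughly estimates the fraction with detectable specific spots. A gap of a few percentage points will not justify six truncations.

I also need the excess to drop in non-growing, non-replicating cells, and I need replisome subunits of known copy number to set my detection limit. A fragment that falls to background could still bind briefly or in fewer copies.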